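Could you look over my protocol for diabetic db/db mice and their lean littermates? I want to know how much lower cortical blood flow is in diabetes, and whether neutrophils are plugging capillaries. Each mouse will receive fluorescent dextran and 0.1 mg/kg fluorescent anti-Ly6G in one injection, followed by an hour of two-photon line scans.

Split that injection. Give dextran, record flow and stalls, and add anti-Ly6G last. Report the deficit from the pre-antibody scans.

Even this non-depleting dose can raise flow in amyloid model mice but not wild-types, probably by weakening neutrophil adhesion. Healthy animals have few stalls to release, so identical injections could partly rescue your diabetic group alone and shrink the difference.

The evidence is thin, results vary between labs, and the effect needs testing in diabetes. Check by rescanning the same vessels after antibody in both groups, alongside vehicle-injected controls.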